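When does a difference between samples really come from the apparatus?

Researchers hunting a DNA-binding protein compare what sticks to beads carrying normal and mutant DNA. Some of the true factor adheres to the mutant beads as well, so it can be struck off the list as nonspecific.

Researchers ranking molecular tweezers, which block contacts between proteins, can be misled too. Compounds that cling to the assay beads look ineffective, possibly because they leave solution. In each case, retention by a support is mistaken for a property of the molecule.

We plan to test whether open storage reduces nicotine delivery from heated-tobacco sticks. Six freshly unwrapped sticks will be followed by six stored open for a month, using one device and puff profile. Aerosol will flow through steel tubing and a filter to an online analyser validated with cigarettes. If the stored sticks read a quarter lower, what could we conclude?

The two groups meet the same supposedly neutral surfaces, at different stages of use. If those surfaces withhold unequal amounts, identical samples will look different.

- The beads correspond to the tubing, filter and their coating.
- The captured protein or tweezer corresponds to nicotine.
- The wrongly rejected candidate corresponds to the apparently stale sticks.

The importance of order is peculiar to the aerosol. Nicotine can read progressively lower and later, probably because each stick adds absorbent condensate, and cigarette validation can miss this. We could not attribute the drop to storage, since the second group is disadvantaged anyway.

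Compare only early sticks on a clean path, and do not try to condition the rig to a plateau. Pilot at least ten fresh sticks to see how long yield holds and nicotine coincides with acetaldehyde. Then give each storage group its own runs, initially three or four sticks, with cleaned lines and a new filter every time. Alternate the groups, verify the timing in both, and compare run means with the first sticks included.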